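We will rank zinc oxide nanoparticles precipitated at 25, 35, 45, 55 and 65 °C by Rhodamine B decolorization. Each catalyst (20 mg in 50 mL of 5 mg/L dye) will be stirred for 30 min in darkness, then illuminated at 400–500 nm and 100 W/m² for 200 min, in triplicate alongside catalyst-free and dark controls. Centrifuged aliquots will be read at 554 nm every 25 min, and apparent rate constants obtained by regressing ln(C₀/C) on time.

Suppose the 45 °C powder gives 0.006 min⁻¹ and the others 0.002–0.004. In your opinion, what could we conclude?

I'll start with the size of the signal. The dye is about 10 µM, giving an absorbance near 1.1 in a 1 cm cell. After 200 minutes, 0.006 min⁻¹ leaves about 0.33, while 0.004 leaves 0.49 and 0.002 leaves 0.74.

Could residual absorbance bend the log plots enough to misrank them? The runner-up would need roughly 0.16 more background than the winner, whereas properly centrifuged samples should scatter only about 0.01 to 0.02. The runs also stop well above that floor. De-ethylated intermediates absorb somewhat at 554 nm, but losing that absorbance is part of the decolorization being ranked. I doubt either effect overturns the lead.

Next I wonder what absorbs the light. ZnO's band edge is near 380 nm, so 400–500 nm barely excites it except through defects, while the dye's absorption tail does reach this range. Over an assumed 20 cm², the lamp supplies roughly 9 mmol of photons against 0.5 µmol of dye, so even weak absorption could drive the reaction through dye sensitization. That limits the mechanistic claim without invalidating the ranking. Dissolved oxygen, at around 250 µM and replenished by stirring, should not run out, and the controls cover adsorption and direct photolysis.

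Provided those controls show little loss, I would conclude that the 45 °C powder decolorizes Rhodamine B fastest under these conditions, by about 1.5 to 3 times per unit mass, with a half-life near 115 minutes against 175 to 350. I would not infer mineralization or intrinsic visible-light activity toward other pollutants, which would need organic carbon measurements and a colourless substrate, respectively.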